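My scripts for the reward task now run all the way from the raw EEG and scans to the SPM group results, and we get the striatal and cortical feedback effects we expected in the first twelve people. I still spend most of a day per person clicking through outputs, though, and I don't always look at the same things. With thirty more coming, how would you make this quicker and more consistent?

I'd have the pipeline produce one quality report per person, with the same plots in the same order, and one row of numbers in a cohort spreadsheet. Review each against a short checklist and open the full data only when something is flagged. Ten to fifteen minutes per person is a reasonable target.

For fMRI, show framewise displacement, a carpet plot, temporal SNR, coregistration and normalisation outlines, and the first-level mask over the whole mean EPI, with the fraction covered for the striatum, orbitofrontal cortex and any other regions of interest. That mask matters because one person's dropout removes those voxels from the SPM group analysis, and EEG cables can sometimes darken cortex enough to leave a hole. If usable signal remains there, refit with a lower masking threshold and an explicit brain mask. MRIQC supplies much of the raw image checking. For EEG, use MNE's Report or saved MATLAB figures to show spectra before and after gradient correction, the heartbeat-locked average before and after pulse correction, bad channels, removed components, trials retained and the feedback ERP averaged over conditions. Have the script also check that volume markers match scan counts and that feedback events match the behavioural log in number and timing.

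Use your first twelve to tune the flags, then freeze them. I'd start with mean displacement above 0.3 mm, more than 20% of volumes above 0.5 mm, more than 10% bad channels, fewer than 20 to 30 clean trials per condition, or any marker mismatch. Flag anyone more than three scaled median absolute deviations from the cohort too. Write separate exclusion rules for EEG and fMRI, and keep the expected reward effect out of them, since selecting on it biases the group result. Visual activation to feedback against baseline makes a safer sanity check.

Record pass, fix or exclude with a reason, and put manual decisions in a file the scripts read, so reruns reproduce them. Before relying on the report, test it on a copy with shifted markers or a misaligned scan, and apply it to all twelve. Then run it the night after each session, so you catch a failing electrode or trigger cable before the next participant.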